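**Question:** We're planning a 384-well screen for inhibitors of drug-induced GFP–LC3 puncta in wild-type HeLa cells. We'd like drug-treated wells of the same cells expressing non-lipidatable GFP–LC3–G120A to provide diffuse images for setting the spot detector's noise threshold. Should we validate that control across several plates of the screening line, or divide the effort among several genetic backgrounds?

**Best answer:** Your control sits beside a native protein that seeks the same sites. In that arrangement, a weaker binder may appear inert just because the sites are taken. G120A can be diffuse in wild-type cells and still form puncta under the same stimulus in ATG5 knockouts, perhaps because endogenous lipidated LC3 normally beats it. Anyone claiming that recruitment requires lipidation should therefore test both reporters in knockouts.

That error arises only when diffuseness is used to infer a mechanism. You are using it to set a noise threshold. Masking may well occur in your wells, but a diffuse image serves equally well whatever keeps it diffuse.

So take your first option. Use the screening line at the intended drug dose and time, match the reporters' brightness, confirm that G120A stays diffuse across plates, and set the threshold from those wells.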